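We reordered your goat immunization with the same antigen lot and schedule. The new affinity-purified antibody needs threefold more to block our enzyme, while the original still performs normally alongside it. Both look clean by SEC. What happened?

Most likely the new goat made a different antibody mix. Animals vary in the epitopes they favor, and affinity purification collects binders whether or not they inhibit. Compare both preparations by ELISA on native enzyme, after confirming concentrations the same way.

1. Similar binding points to fewer blocking antibodies. Use threefold more if inhibition is complete and matched control IgG has no effect.
2. Weaker binding suggests lower affinity or elution damage, which SEC can miss. Compare both goats' sera or protein G purified IgG. If those block equally, repurify with gentler elution and immediate neutralization. Otherwise, another boost may help.

For future lots, immunize two or three goats, screen bleeds by inhibition, and pool the best. Keep some original antibody as your reference.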